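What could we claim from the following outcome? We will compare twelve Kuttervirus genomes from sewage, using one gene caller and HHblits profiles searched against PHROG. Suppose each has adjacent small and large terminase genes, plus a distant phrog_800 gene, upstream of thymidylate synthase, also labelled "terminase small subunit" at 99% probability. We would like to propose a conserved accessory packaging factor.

Your novelty would depend entirely on a catalogue entry being correctly titled. High confidence in a match means that the item resembles the others filed there. If the title is wrong, it is wrong for everything that matches, however many examples you collect.

The 99% would thus support family membership, and the twelve genomes would support conservation, but neither would support packaging. You would risk inventing a packaging factor while overlooking an enzyme that supplies DNA building blocks.

That label, found in the September 2021 release, is probably incorrect. The small subunit's role is already filled, the neighbours belong to nucleotide metabolism, and the Kuttervirus protein matches deoxynucleoside kinase structures. Together these outrank the family's name at any match strength.

Search your own profiles against pdb70, looking for probability above 80%, an E-value below 1e-3 and coverage beyond one small domain. Confirm that the gene arrangement recurs across your set. If the kinase match holds, report a conserved putative deoxynucleoside kinase, giving the original label and release. State that its activity, exact substrate and timing are inferred, because the evidence is computational.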